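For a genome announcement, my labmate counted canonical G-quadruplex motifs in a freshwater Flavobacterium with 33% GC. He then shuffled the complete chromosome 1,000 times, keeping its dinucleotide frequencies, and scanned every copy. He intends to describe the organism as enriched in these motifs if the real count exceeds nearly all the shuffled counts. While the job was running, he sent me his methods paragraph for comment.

The low GC content is what stands out. In such genomes, motifs often occupy G-rich patches spanning a kilobase or more, where they readily occur by chance. Chromosome-wide shuffling flattens those patches, so even a huge apparent excess can be misleading. He should preserve dinucleotides within each non-overlapping 1-kb window instead, rejoin the shuffled windows in order, and rescan both strands, about 1,000 times. He can claim enrichment only if these copies rarely reach the real count. Otherwise, the composition of the neighborhood is enough to account for his motifs.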